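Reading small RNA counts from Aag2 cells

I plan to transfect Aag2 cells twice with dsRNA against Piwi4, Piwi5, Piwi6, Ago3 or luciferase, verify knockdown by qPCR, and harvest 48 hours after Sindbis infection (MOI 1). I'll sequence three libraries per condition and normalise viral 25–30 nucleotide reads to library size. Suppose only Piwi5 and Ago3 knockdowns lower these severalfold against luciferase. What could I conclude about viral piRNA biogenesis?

Your counts depend on both the supply of viral RNA and its processing, so I would first consider whether the treatments reduce infection. Transfection lipid can stress cells and long dsRNA occupies Dicer-2 and Ago2, but your luciferase control shares both effects. To explain the result, Piwi5 and Ago3 knockdown would each have to cut viral RNA severalfold. That is unlikely, since Sindbis has no evident need for these proteins, and weakening small RNA defence should leave replication unchanged or higher. Viral RT-qPCR on the same RNA, together with the 21 nucleotide viral siRNAs in your libraries, would readily confirm this.

Long dsRNA can also silence close relatives, particularly between Piwi5 and Piwi6. However, Piwi6 knockdown itself has no effect, so its incidental loss is a poor explanation for the Piwi5 result. Running all four qPCR assays on each knockdown would show any cross-silencing.

Library size normalisation could shift because these knockdowns also deplete host piRNAs. That would tend to inflate the remaining viral share and understate the loss, so it would not create your severalfold fall.

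You could reasonably conclude that Piwi5 and Ago3 are both needed for normal production or stability of Sindbis piRNAs in Aag2 cells, consistent with their partnering in ping-pong amplification. A 1U bias in antisense reads, a 10A bias in sense reads and ten-nucleotide 5′ overlaps would support that mechanism. Piwi4 and Piwi6 appear largely dispensable at the depletion achieved, although residual protein or redundancy could conceal a contribution.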